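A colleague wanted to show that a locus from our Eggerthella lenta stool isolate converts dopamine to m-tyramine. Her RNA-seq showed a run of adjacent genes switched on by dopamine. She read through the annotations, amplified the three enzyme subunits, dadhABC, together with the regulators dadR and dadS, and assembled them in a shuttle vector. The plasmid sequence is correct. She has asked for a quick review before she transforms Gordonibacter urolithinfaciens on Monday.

This plasmid should be rebuilt, because it will probably be inactive. Clone the entire dopamine-induced run, dadhA–I, with both regulators. Activity in Gordonibacter needs five accessory genes, dadhD–H. One encodes a helicase-domain protein and another a hypothetical protein, so adding just the recognizable chaperone and ferredoxins would also fail. Meanwhile, the important-looking membrane anchor, dadhC, is dispensable. Neither the host's machinery nor the catechin cluster's accessory set fills the gap. These requirements are mapped for this locus only, so confirm m-tyramine by LC–MS/MS before removing anything.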